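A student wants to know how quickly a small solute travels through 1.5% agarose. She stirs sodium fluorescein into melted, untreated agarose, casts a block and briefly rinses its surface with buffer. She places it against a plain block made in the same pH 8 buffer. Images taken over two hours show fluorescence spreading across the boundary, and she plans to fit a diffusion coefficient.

Agarose that has been covalently labeled can still hold substantial unbound dye after days or weeks in water.

**1. When does that retained dye cause trouble?**

It matters when fluorescence is supposed to come from dye fixed to the polymer, as in pH mapping. Non-crosslinked agarose for such work should be dissolved in DMSO, precipitated with acetone and soaked in acetone overnight. A spot bleached in the recast gel should then stay dark, which is better evidence than a clean wash.

**2. Does the spreading fluorescence mean that this student needs that purification?**

No, it does not. She mixed ordinary fluorescein into untreated agarose, so there was no coupling reaction and there is no bound signal to contaminate. The moving dye is the solute she intends to measure, and purification would simply remove it.

**3. How should she analyze the images?**

She should proceed as planned. After subtracting background and confirming that intensity is proportional to concentration, she can fit C(x,t) = (C₀/2) erfc[x/(2√(Dt))] for D. Here, C₀ is the starting concentration and x is distance into the plain block.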